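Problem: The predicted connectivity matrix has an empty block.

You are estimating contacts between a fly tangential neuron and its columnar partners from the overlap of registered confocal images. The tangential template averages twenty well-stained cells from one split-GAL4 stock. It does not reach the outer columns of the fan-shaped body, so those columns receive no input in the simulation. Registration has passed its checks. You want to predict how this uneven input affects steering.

Possible cause: The stock may have shortened the neuron. Averaging cells that share a driver preserves any defect it causes, and good staining does not establish normal growth. Missing branches then become missing connections. How often drivers do this is unknown.

Check: Return to the individual images and calculate arbor width divided by layer width, noting whether the edges follow counterstained boundaries. Compare known types in this stock, including those in crowded preparations, with the same types in other stocks. If several are short only here, suspect the stock.

Next, locate the tangential cell in an electron microscopy reconstruction from another genotype, or with a driver that preferably shares neither hemidriver, keeping the reporter and protocol unchanged. Recognize it by its soma, tract and other arbors.

Remedy: Keep the empty block if the independent cell also misses those columns. Rebuild the matrix if it spans the layer. If no confirmation is available, simulate both partial and full coverage, state that the template comes from one line, and treat any steering prediction that differs between them as unresolved.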